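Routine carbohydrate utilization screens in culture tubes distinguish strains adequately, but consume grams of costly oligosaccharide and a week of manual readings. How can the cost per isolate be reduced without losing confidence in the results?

Move the screen into 96-well plates. At 1% carbohydrate, a 200 µL well uses 2 mg, compared with 50 to 100 mg per tube. Duplicate wells on three separate days therefore need only 12 mg per isolate, and an incubating reader takes the measurements for you.

Add filter-sterilised oligosaccharide to sugar-free medium, inoculate washed cells at an OD600 of about 0.05, and read every 30 minutes for 48 to 72 hours. Seal the plate and fill the outer wells with water to limit evaporation. Anaerobes need pre-reduced materials and a reader inside the chamber. Without one, incubate plates in anaerobic jars and measure endpoint OD and pH, which is cheap but sacrifices growth rates.

Confidence comes from controls and independent repeats. Give every isolate a sugar-free control and a glucose or lactose control, and put blanks and a known utiliser on each plate. Check the substrate's purity too, because contaminating lactose or monosaccharides can make a non-user look weakly positive. A control containing just those sugars at matching concentrations will expose this.

Before switching, run six to eight strains spanning strong, weak and negative growth in both formats. If you grade by final OD, include a series from 0.2 to 2% in the plates and screen near the peak. Less sugar costs less and can even raise the yield of Bifidobacterium infantis on 2′-fucosyllactose. Other strains and sugars may differ, so titrate an isolate before calling it weak. If the rankings agree between formats, reserve tubes for clumping or borderline isolates, and sugar analysis for the finalists.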